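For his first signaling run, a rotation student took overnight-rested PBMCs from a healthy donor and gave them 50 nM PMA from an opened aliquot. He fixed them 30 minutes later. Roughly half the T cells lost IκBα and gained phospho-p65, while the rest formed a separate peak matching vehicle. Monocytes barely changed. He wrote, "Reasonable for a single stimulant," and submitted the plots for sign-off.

The separate, unmoved T cell peak is what needs attention. At this dose and time, PMA should activate NF-κB in essentially the entire T cell population. His comment assumes that a second stimulant is needed, as ionomycin is for cytokine production, but protein kinase C can engage IκB kinase without that help. The run should not be signed off yet.

He should first inspect the CD20 gate, because B cells ought to shift completely too. Next he should repeat with a fresh, well-mixed PMA dilution, verify that the water bath is at 37°C, and stop at 30 minutes with ten volumes of fixative, held for 10 minutes at 37°C. Success means that each lymphocyte peak moves as one, even if its tail overlaps vehicle. Adding ionomycin now could obscure the fault.

The quiet monocytes are expected. A parallel tube with 100 ng/mL ultrapure LPS will show whether they can respond. Since donor variation is not well mapped, a split that survives these checks should be followed up in another donor.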